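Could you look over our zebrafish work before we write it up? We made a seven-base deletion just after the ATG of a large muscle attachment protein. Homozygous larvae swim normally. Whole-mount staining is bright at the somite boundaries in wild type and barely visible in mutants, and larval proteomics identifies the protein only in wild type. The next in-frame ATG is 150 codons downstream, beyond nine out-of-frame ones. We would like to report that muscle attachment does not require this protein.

That claim needs a second allele, because your larvae may be swimming on leftover protein. Very early frameshifts can leave as much as about a tenth of normal output, probably through downstream initiation. Nine intervening ATGs do not exclude this, and antibodies can detect amounts that discovery proteomics misses. That estimate comes from one mammalian protein, so you need your own measurement in fish.

1. Delete the entire gene, check the locus for rearrangements, and confirm that the transcript is gone.
2. While those fish grow, measure mRNA in your present mutant by qRT-PCR and try another antibody. Retained message and staining at somite boundaries would strengthen the suspicion. Check which domains and epitopes survive the predicted loss of about 16.5 kDa.
3. Run the deciding experiment by staining wild-type, frameshift and deletion larvae in one batch. Add overexposed views of the boundaries.
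4. From unsaturated means, calculate (frameshift − deletion)/(wild type − deletion). A reproducible excess indicates residual protein.
5. Score swimming and muscle attachment in the deletion larvae.

For now, write "strongly reduced expression" and leave dispensability open.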